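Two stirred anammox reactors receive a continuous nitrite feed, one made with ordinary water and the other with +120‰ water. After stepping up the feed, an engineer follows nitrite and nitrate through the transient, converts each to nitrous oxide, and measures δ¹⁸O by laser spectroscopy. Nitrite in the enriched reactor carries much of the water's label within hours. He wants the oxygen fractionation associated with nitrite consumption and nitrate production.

Nitrite δ¹⁸O, written δn, responds to feed, consumption and exchange:

dδn/dt ≈ f(δfeed − δn) + rε + k(δwater + εeq − δn).

Here f and r are supply and consumption per unit nitrite, ε is the flux-weighted effect, εeq is the abiotic equilibrium offset, and k sums abiotic and biological exchange.

If the model overlooks exchange Δk, it can still match the data by shifting ε by roughly Δk(δwater + εeq − δn)/r. That shift depends on the label, whichever instrument measures it. Because fresh nitrate is approximately ⅔δn + ⅓δwater − E, the combined effect E can inherit the error. Fitting both reactors together would bury it in a compromise.

He should therefore add +30 and +60‰ waters, run all four in triplicate from shared biomass, and fit each transient independently. Runs may be merged only if every parameter, E included, is level across waters. Otherwise he should scan common fixed k values and quote persistent trends as model uncertainty, using enriched runs chiefly for exchange. The algebra shows only that bias is possible, so his plots must show whether estimates drift.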